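A volunteer sees a slightly altered beach photograph and calls it "new". Memory researchers may score that as detecting the alteration, although someone who had forgotten the original would answer identically. Poor recall can thus resemble a sharp eye.

Geneticists face something similar when disease genes look exceptionally connected beside random ones. Those genes favour biological roles with unusual connections of their own, and matching controls by role usually narrows the gap. Both measures contain an uninvited ingredient.

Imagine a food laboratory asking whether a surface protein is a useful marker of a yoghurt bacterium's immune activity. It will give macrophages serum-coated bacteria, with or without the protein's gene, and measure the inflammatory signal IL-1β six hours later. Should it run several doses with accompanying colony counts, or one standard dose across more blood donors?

Any extra ingredient in this signal will likewise favour the group that has most of it. The candidate, in place of forgetfulness or biological role, is the macrophages' appetite. If they eat more mutants, quantity may offset weaker stimulation, and a useful marker could be discarded.

The first design is better, because equal servings do not ensure equal meals. Allow half an hour of feeding, kill uneaten bacteria with an hour of antibiotic, and count those inside. Measure uptake and IL-1β with and without the serum coat, which can itself quieten the signal. As uneaten bacteria can also provoke IL-1β, credit appetite only after comparing doses that put equal numbers of each strain inside the cells.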